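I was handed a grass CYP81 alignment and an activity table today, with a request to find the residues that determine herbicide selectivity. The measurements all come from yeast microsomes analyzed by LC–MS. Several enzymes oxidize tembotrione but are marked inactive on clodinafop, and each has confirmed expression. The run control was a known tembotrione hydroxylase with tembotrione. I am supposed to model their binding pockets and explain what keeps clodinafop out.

I may be explaining an exclusion that does not exist. Some CYP81s oxidize clodinafop in living yeast while their microsomes show nothing. Expression cannot settle this, and the control used a different substrate.

Before modeling, I will request 24-hour clodinafop feeding of induced cultures beside empty-vector yeast, then compare supernatants by LC–MS. I also want a known clodinafop oxidizer in both formats. Any confirmed product above background changes that enzyme's label to active. Remaining blanks stay provisional, and out of my residue comparison, until a clodinafop control works.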